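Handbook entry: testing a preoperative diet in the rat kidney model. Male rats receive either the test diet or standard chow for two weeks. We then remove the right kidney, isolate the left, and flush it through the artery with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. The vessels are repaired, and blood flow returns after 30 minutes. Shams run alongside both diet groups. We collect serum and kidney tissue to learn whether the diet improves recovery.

Keep the flush as written and compare the two diets directly. A cold flush becomes a concern when the fluid is saline, which can cause worse, longer-lasting injury than leaving the kidney warm and blood-filled for the same half hour. Our kidneys receive a preservation solution at 4 °C, which is already the recommended way to limit flush injury.

1. Use the same HTK volume, pressure and temperature in both diet groups. The benefit of cooling depends on the fluid, and HTK works better at 4 °C than at 15 °C.
2. Randomize surgical order, and match ischemia time and vessel repair. Either can add injury that would be mistaken for a diet effect.
3. Estimate the day 1 creatinine difference between diets, d, and its standard deviation, s, in a pilot. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power in a two-sided test at α = 0.05.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5, so that you see both the peak and the recovery.
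5. Score tubular necrosis blind on those postoperative days, allowing separate animals for each harvest. Late sections show whether damage persists.
6. If you blot for the membrane-cytoskeleton linker ezrin, normalize to protein disulfide isomerase, because cold may disturb actin and tubulin. Use the removed kidney as the reference.
7. Confirm that shams stay normal, then report the difference between diets with its confidence interval.

This question needs no extra fluid or temperature groups. Do not claim that HTK is better than no flush, since that is not established. The evidence on saline comes from small groups of male rats, and results from other laboratories are mixed, so check any proposed change of fluid against HTK under identical surgery before adopting it.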